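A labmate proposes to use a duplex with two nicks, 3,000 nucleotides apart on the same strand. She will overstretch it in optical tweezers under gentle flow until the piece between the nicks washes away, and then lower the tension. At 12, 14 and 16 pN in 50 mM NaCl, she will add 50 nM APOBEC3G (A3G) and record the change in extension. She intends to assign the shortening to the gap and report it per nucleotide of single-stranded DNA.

The plan is sound. Overstretching causes trouble when the melted complement remains on the tether: at 80 pN in 50 mM NaCl, A3G shortens such a molecule about ten times more than a true single strand. Here the piece between the nicks is lost into solution before any protein arrives. The gap is a true single strand, and at her working forces the flanking DNA is ordinary base-paired duplex. Exonuclease treatment would have nothing to remove from the gap.

She can proceed in the usual way.

1. Tether one molecule in protein-free buffer and record its force-extension curve.
2. Overstretch it to release the segment, and then relax it. At the working forces, the gapped molecule will be longer than the starting duplex, which is the normal sign that the construct is ready.
3. Clamp the force at 12, 14 or 16 pN and record a stable baseline. These forces lie above the range, below about 10 pN, where secondary structure complicates the reading and A3G binding can lengthen a tether.
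4. Introduce 50 nM A3G in the same buffer. This is near saturation, so the plateau will represent a well-coated strand.
5. Subtract the plateau extension from the baseline. Divide by the 3,000 nucleotides of the gap, since A3G binds single-stranded DNA in strong preference to duplex and the flanks' length cancels at constant force.
6. Repeat with fresh tethers at each force, and keep the three averages separate. The shortening depends on tension, being about four times greater at 10 pN than at 80 pN, so each value needs its force stated.

She should run the experiment as designed and report the results as A3G-induced shortening of the single-stranded gap.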